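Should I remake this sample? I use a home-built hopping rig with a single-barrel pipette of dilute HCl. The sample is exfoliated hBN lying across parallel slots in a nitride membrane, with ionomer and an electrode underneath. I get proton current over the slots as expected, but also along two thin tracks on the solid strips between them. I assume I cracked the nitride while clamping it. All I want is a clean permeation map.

Keep the sample until you have checked whether those tracks follow wrinkles leading to a slot. A wrinkle has a cavity beneath it, so protons can cross the hBN above perfectly sound nitride and then travel sideways to the ionomer. Calling that a crack discards real transport, and counting it as background raises your blank.

1. Establish the thickness at the tracks. A monolayer conducts readily, while four layers should give nothing detectable. Weaker wrinkle signals in two or three layers are plausible but untested.
2. Collect AFM height and adhesion images with the ionomer already applied, because coating creates wrinkles. Look for ridges a few nanometres tall and tens of nanometres across. Cover adjacent slots too, since the connection may lie outside your scan.
3. Define zero on flat supported hBN, away from ridges and slot edges.
4. Use only settled current, such as the final 100 ms of a 500 ms landing. You have no current between barrels to confirm that bright and dark pixels wet alike, so recheck a few with a double-barrel probe if you can.
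5. Superimpose current and topography. This is the deciding step. A track that follows a ridge to any filled slot supports channel transport. It will look about as wide as your meniscus, however narrow the ridge. If it has no such connection, pursue cracks or leakage.
6. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, edge and featureless areas over slots. Wrinkles and strained edges can be active without defects.
7. Verify that bare ionomer gives much more current and thick hBN gives none.

The evidence for these channels is still slim. They are thought to hold water, and neither their reach nor their usual current is known, so let the overlay guide you more than the size of the signal.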